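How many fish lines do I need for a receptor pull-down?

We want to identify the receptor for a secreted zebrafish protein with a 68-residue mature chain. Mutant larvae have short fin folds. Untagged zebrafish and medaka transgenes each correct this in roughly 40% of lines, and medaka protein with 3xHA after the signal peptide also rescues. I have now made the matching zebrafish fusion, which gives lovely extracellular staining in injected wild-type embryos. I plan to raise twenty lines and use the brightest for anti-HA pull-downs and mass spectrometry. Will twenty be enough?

**Best answer:** Find out whether your bait rescues the mutant before you fill those tanks. An inactive fusion can reach the extracellular space and yet fail to bind its receptor, leaving you with a convincing list of irrelevant proteins.

The medaka result cannot answer this. Orthologs that replace each other may still differ in surface charge, processing or how their ends pack, so the same tag can leave one fully active and the other dead. There is too little evidence to put odds on that. I would proceed as follows.

1. Look at any structural or mutational information for important residues near the insertion, and lower your expectations if you find them.
2. Divide the tank space among your current fusion, a version with a single short tag and a version tagged elsewhere. Keep breeding the fish that carry the tagged medaka protein.
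3. Size each pilot as n = ln(0.05)/ln(1 − p), rounding up. Your untagged rescue fraction is p = 0.4, so six lines give a 95% chance of at least one rescuer, assuming the tag costs no activity.
4. Measure fin folds in mutants carrying each construct, together with wild type, plain mutants and mutants with the untagged transgene. Verify secretion and band size too. If several lines export full-length protein without rescue, redesign it.
5. Scale up a construct that rescues. Should every zebrafish fusion fail, use the functional medaka fusion for localization and as bait, and report it as a surrogate. Its binding partners remain candidates until tested with the zebrafish protein.
6. Check that the bait sits where untagged zebrafish protein does. Blot extracellular and cellular fractions from wild-type fish with an antibody against the native protein, including compartment markers and a cytosolic control for cell breakage. An antibody that sees only denatured protein is sufficient.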